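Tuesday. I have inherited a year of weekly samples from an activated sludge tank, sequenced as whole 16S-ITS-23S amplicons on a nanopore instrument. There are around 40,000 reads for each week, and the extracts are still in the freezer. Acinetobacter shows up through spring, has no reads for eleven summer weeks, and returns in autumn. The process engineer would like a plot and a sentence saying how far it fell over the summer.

My first impulse is to write "below 3/40,000", or 0.0075%. But that assumes the summer strains become reads as readily as everything else in the tank. With relative recovery r, the limit is really about 3/(N × r), and I have no measurement of r. If it is nearly zero, the genus could have held a tenth of the community all summer. Spring and autumn don't reassure me, because different strains might have been present then. Padding the limit tenfold would just be a guess.

Does this happen with our nanopore setup? The evidence is thin, labs disagree, and I can't assume one kit behaves like another. Still, we depend on long PCR and a reference database too, so I need to check.

First I'll put a mock through everything, including extraction, with sludge isolates if I can get them. Every member should appear, though that only vouches for those isolates.

Next I'll classify the summer reads before any length filter or error correction, and look among unassigned sequences and neighbouring genera. That could expose a software loss, but it can't reveal molecules that never amplified.

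The deciding work is Acinetobacter qPCR plus total bacterial qPCR on the frozen extracts, covering the gap and the weeks either side, with known positives and extraction blanks. Any summer week clearly above the blanks was a false negative. For weeks that stay negative, I'll quote the qPCR's validated detection limit as a fraction of total 16S copies.

Until then, the plot gets "not detected" symbols with no numerical value. My sentence will be: "Acinetobacter was not detected in eleven weeks at about 40,000 reads each, but this method can miss abundant genera, so a decline is not established."

I should also warn the engineer that the number of positive weeks is a minimum. Any summer rise in other genera, or dip in richness, could partly reflect the same loss.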